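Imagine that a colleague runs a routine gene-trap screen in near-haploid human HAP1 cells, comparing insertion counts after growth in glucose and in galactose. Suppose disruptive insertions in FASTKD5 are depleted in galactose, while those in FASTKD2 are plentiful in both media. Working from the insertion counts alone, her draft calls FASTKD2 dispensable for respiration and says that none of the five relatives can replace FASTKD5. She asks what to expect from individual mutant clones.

The clones could reproduce the screen perfectly and still leave both claims unsupported. A gene trap, like a targeted deletion, can only remove a protein that the cells were making. Wild-type HAP1 can lack detectable FASTKD2 mRNA and protein while expressing the rest of the family. Other laboratories' stocks express it, and nobody knows how common either state is.

If her stock lacks it, she should expect FASTKD2 mutants to resemble the parent, and her FASTKD5 mutants would be missing two members. Insertion counts cannot settle this, so I would ask for the following work.

First, she should test the unmutagenized stock for all six members by RT-PCR and immunoblot, using 143B as a FASTKD2-positive control. The blots should include whole-cell lysate and extracted mitochondria, with mtHSP70 for loading.

Second, if FASTKD2 is absent, she should try an expressing stock or introduce the gene before judging its role. Whether its absence changes the FASTKD5 phenotype is not established.

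Third, she should blot the family and related RNA-processing machinery in the mutants beside the parent. FASTKD3 can fall in cells lacking FASTKD5, perhaps through lost stabilization or perhaps through clonal variation. Any shift needs an independent clone or rescue.

Fourth, claims about overlap need single and double mutants, with both precursor and mature mitochondrial RNA measured.

Finally, RNA levels can misrepresent protein synthesis, so she should measure translation. This takes 20 min in medium lacking methionine and cysteine, 5 min with 100 μg/ml emetine, and 1 h with 200 μCi/ml 35S-methionine/cysteine.

A growth defect reversed by restoring FASTKD5 would show that this stock needs that gene, whatever its FASTKD2 status. She should pursue that claim and withhold the other two until she knows what the parent expresses.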